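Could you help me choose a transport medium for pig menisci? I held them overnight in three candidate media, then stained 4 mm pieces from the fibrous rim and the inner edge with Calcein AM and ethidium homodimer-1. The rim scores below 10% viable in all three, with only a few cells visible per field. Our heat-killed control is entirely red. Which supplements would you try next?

Before changing media, stain freshly dissected meniscus from both regions. Dense matrix can leave living cells unlabeled by calcein while ethidium still stains dead ones, making even small, healthy pieces look nearly dead. Killed controls cannot detect that.

If fresh tissue scores below roughly 85%, try Collagenase P before the dyes, at 1 mg/mL in serum-free, high-glucose DMEM for 1 hour at 37°C. These conditions come from limited bovine disc work, so verify that fresh meniscus now scores high and killed meniscus keeps its red counts. Then compare your media again.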